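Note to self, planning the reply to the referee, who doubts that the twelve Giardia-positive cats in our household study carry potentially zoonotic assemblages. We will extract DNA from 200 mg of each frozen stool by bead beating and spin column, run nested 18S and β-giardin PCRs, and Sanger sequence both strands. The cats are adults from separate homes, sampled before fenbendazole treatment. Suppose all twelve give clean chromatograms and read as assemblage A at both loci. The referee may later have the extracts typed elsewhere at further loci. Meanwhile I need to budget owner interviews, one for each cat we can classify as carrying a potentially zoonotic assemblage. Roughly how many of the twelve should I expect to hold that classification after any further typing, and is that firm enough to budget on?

The classification I need to survive is that a cat carries a potentially zoonotic assemblage, and assemblage A meets that definition. So I should ask what further typing could do to remove an A call.

Could I be mistaking the feline assemblage F for A? With a short, conserved 18S fragment alone, that would worry me. But β-giardin separates them, and I am supposing clean reads on both strands with the loci agreeing. That makes misassignment unlikely.

Mixed infection is more plausible. Nested PCR can favour one template, so clean chromatograms do not exclude a minority population, and gdh or tpi might reveal F in some cats. Yet a cat carrying A and F still carries A. A discordant locus would complicate the genotype without erasing the two results already obtained. Finer typing might also distinguish AI, AII and the mainly wildlife-associated AIII, but my β-giardin sequences should already flag AIII, and my claim is about potential at assemblage level. It does not require proof of transmission to owners.

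The sampling gives me little reason for doubt. Separate homes mean I am not counting one household infection repeatedly, and collection before fenbendazole rules out selection by that treatment.

What could really remove the calls is contamination. Twelve A results without one F would be striking in cats, and nested PCR is vulnerable to carryover. However, amplicon carryover would have to affect both assays, and stray genomic DNA would have to dominate all twelve already positive samples without leaving mixed peaks. That is unlikely, though cheap to check, and retyping the same extracts would not expose contamination introduced during extraction.

On that outcome I expect all twelve, or very nearly all, to keep the classification, and I am confident enough to budget on it. I will carry extraction blanks through both nested PCRs and budget for twelve interviews.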